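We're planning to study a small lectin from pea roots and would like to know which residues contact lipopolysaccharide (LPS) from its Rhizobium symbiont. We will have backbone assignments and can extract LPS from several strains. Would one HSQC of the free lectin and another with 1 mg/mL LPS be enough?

Titrate instead, beginning with smooth, O-antigen-bearing LPS near 0.1 mg/mL. It yields mappable shifts at 0.8 mg/mL in soluble E. coli LPS transport proteins, where rough LPS can appear inactive even in detergent. That success may not extend to your lectin.

Some sugar-binding proteins lose signals across a domain well below your proposed dose, so check for this by dividing every peak's intensity by its LPS-free value before each addition. Using less may not recover shifts. If peaks disappear widely, report a binding domain. If they persist, advance towards 0.8 mg/mL and map clustered movements.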